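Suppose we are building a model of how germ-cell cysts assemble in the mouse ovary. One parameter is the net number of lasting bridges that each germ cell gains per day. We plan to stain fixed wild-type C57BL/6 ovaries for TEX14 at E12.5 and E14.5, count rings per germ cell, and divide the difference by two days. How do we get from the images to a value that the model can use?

Start with what makes a ring countable. It must lie in the sampled section and carry the protein you stained.

Let R be RacGAP-positive rings per germ cell, and let s be the share of those rings carrying TEX14. The TEX14 count per germ cell is approximately T = s × R. Between the two ages, therefore,

T(late) / T(early) ≈ [s(late) / s(early)] × [R(late) / R(early)].

Your proposed slope tracks ring number only if s stays constant. In these ovaries, s climbs from about 0.5 to about 0.9, while R does not rise. Even with R perfectly flat, T would grow about 1.8-fold. Requiring both markers retains the same factor.

Now let L be lasting bridges per germ cell. If the RacGAP-only rings are young bridges awaiting TEX14, L could follow R and show no gain. If they are midbodies, the temporary links between dividing cells, L could follow T and show a real gain. Nobody has established which applies, so neither slope can be equated with your parameter.

The measurement follows from these terms.

1. Co-stain RacGAP, TEX14 and the germ-cell marker VASA, and image both ages with identical settings and 0.5 µm z-steps.
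2. In three optical sections 10 µm apart, count RacGAP rings, TEX14 rings and germ cells separately. Include only rings between germ cells, and use one rule for partial TEX14 labeling.
3. Calculate R, T and s for each ovary. If s is far from half at E12.5 or 90% at E14.5, review staining and staging.
4. Calculate a daily change for each marker by subtracting its early mean from its late mean and dividing by two.

Report both slopes as changes in labeled rings. Run the model under each interpretation, and rely only on the predictions that survive both.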